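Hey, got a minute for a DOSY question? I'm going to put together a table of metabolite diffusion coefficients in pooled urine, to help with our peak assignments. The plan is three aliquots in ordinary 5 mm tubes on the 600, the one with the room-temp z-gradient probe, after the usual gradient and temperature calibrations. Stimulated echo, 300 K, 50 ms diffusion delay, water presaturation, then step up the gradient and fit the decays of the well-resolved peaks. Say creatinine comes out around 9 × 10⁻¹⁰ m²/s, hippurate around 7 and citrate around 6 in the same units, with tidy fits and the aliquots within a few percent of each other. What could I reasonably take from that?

Let's ask what calibration might leave uncancelled. Convection could differ between calibrant and urine, and three similar tubes could share it while still giving tidy fits. But we have an aqueous sample only a few degrees above ambient in a room-temperature probe, so there is little to drive flow. To add 10% to these values over 50 ms, we would need velocities of roughly 0.05 mm/s, which is unlikely here. Our numbers are also about right for molecules of this size in water. Repeating one run at 100 ms would expose flow as a rise in the apparent coefficients.

Urine also differs from a simple standard in viscosity and composition. Viscosity probably shifts everything by a few percent and cancels in ratios, whereas pH and calcium or magnesium binding can affect citrate specifically. Those are real properties of the pool we want to describe.

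So we can take these as credible diffusion coefficients for this pooled urine at 300 K, with small creatinine fastest, hippurate next and charged, strongly hydrated citrate slowest. The gaps comfortably exceed our scatter, so we can use them alongside shifts and multiplicities to support assignments of resolved peaks. We should record the pH and include ratios to creatinine for comparison with other urines.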